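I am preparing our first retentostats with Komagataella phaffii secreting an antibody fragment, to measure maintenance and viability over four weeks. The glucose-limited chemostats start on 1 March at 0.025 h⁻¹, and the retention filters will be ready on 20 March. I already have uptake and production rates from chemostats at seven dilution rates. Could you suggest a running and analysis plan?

Move the chemostat start to 8 March. That gives twelve days, or about seven volume changes, before the switch. Confirm steady state, set a latest permissible switch date and use the same duration for every replicate.

Your original schedule adds a week, which can nearly double later maintenance and reduce viability and biomass yield even though the chemostat looks steady. Support for this is limited and no optimum is known, so replicate different durations if you need more flexibility.

During retention, track biomass, product and viability, and account for retained dead cells. Fit each run using qS = μ/YXS + mS + qP/YPS, where qS and qP are uptake and production per viable biomass, μ is growth rate, mS is maintenance and the Y terms are maximum yields.

For an independent prediction, regress your product-corrected chemostat uptake against growth rate, sliding across three dilution rates at a time, and take the parameters where they settle. If biomass accumulates below that prediction, review chemostat duration, filter integrity and feed delivery first.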